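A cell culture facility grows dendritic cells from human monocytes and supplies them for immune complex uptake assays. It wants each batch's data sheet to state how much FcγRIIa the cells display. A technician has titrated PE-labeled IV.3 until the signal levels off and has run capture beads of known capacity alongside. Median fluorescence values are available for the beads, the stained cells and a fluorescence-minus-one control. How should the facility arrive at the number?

Start with what produces the light. Fluorescence F rises with the number N of antibodies bound, so the beads give a calibration:

log N = a + b × log F.

Converting the stained sample and the fluorescence-minus-one control separately, then subtracting, gives the net count S.

Next, ask what those antibodies are attached to. IV.3 prefers FcγRIIa but can also bind FcγRIIb, and these dendritic cells can carry both. With A and B sites of each, occupied at fractions p and f,

S ≈ pA + fB.

Counting requires p to approach 1, leaving S ≈ A + fB and a relative error of fB/A. If B equaled 5A, an illustrative f of 0.1 would add 50%. Dilution lowers f but also lowers p. Background subtraction leaves fB intact because the control contains no IV.3, and generic Fc block does not stop this antigen recognition.

The remedy is to make B unavailable. If a selective blocker covers a fraction q of it,

S ≈ A + f(1 − q)B,

which approaches A as q approaches 1. Because B can vary between batches, every measurement tube needs the blocker.

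1. Keep washed cells on ice in azide buffer to hold surface numbers steady.
2. Add an Fc block shown not to reduce detection, such as Human TruStain FcX.
3. Add unlabeled anti-FcγRIIb 2B6 at 10 µg/mL for about 15 minutes. Use the aglycosylated N297Q form, whose Fc binds Fcγ receptors poorly.
4. Without washing, add saturating IV.3-PE and gating antibodies for about 20 minutes, then wash cold.
5. Stain beads at the same IV.3 concentration, having confirmed saturation on both beads and cells, and calculate S.

Laboratories disagree about this cross-reactivity, so test it on donor blood. Blocking should bring B cells near background and leave monocytes essentially unchanged. Raise 2B6 if B cells stay positive. Unblocked minus blocked dendritic cell counts then estimates fB.

Report S as antibody-binding sites, since one IV.3 can occupy two receptors.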